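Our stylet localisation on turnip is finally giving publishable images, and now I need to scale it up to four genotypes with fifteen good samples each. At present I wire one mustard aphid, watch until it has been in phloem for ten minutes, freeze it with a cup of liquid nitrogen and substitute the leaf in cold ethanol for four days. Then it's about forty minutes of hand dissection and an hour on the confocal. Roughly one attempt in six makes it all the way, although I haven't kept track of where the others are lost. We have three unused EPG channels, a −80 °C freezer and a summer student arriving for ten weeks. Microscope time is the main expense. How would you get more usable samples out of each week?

I would run all four EPG channels, process in batches and screen everything before it reaches the confocal. Sixty good samples at your present yield means about 360 attempts, or 45 a week over eight weeks, leaving two for training and repeats. Reaching one in three would halve that.

For the first fortnight, number every aphid and log whether it reaches phloem, leaves stylets embedded after freezing and substitution, survives dissection and gives a visible tip. Then fix the worst step first.

If you pour nitrogen straight onto the aphid, try letting it hang underneath and pouring onto the upper surface, since a direct stream tends to knock it off and pull out the stylets. Compare retention and preservation both ways, as thick turnip leaves may freeze through too slowly. Even then, expect only a third to a half to retain stylets.

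Aim for two rounds of four aphids daily, with one of each genotype per round and channels rotated. Put plants on separate stands with shields between them, so that one freeze doesn't disturb the others. If it still does, stagger the starts. Collect into labelled tubes of ethanol precooled to −80 °C, provided the freezer is rated for flammables, and otherwise use dry ice. Substitution then becomes a queue, though you should test longer storage on a few samples first.

Give the student wiring and freezing, and keep dissection yourself initially, since 45 samples would take thirty hours. Reject pieces without embedded stylets beforehand, and try clearing spare pieces as whole mounts, which might remove much of that work.

Finally, locate each tip on an ordinary compound microscope and photograph its position. Book the confocal only for those that pass, and take short stacks around the tip.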